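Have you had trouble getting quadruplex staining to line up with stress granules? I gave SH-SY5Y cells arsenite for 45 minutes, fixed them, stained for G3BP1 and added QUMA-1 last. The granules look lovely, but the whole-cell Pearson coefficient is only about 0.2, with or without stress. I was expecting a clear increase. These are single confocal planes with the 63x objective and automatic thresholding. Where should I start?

Start with the measurement. Granules occupy little of the cell, so whole-cell Pearson is dominated by nucleoli and diffuse cytoplasm and can miss real enrichment. I'd work through these in order:

1. Reanalyse your images. Exclude nuclei, segment granules on G3BP1 alone, and divide the background-subtracted QUMA-1 intensity in each by that in a surrounding ring. Compare with the same masks shifted to random cytoplasmic positions, using about 30 cells in each of three experiments. Ratios consistently above the shifted controls indicate enrichment.
2. If that is flat, check for RNA loss during immunostaining by comparing with a dye-only coverslip. Use 4% formaldehyde for 10 to 15 minutes, brief 0.1% Triton, and RNase-free BSA with RNase inhibitor instead of serum.
3. Check that the dye signal is real. RNase treatment before staining should reduce it, and pyridostatin should compete with it. Image promptly, scan sequentially and include single-stain controls, keeping G3BP1 in green because QUMA-1 overlaps red and far-red channels.

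Oligo(dT) FISH on a sister coverslip is a useful positive control, and shows whether any enrichment simply follows RNA concentration. If poly(A) RNA is enriched but QUMA-1 isn't, try BG4, since the quadruplexes may be unfolded or inaccessible to the dye.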